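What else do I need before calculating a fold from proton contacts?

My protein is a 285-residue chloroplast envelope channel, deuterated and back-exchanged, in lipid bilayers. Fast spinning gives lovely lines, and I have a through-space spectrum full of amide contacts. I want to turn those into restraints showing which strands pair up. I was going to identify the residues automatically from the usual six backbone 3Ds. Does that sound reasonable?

Those six spectra detect carbons one at a time through amides, and in a chain this long, overlapping amides blur which carbons go together. Perhaps only a quarter gets assigned, yet every restraint needs both ends identified.

Include one more pair from the beginning: 4D (H)COCANH with (H)(CO)CACONH for joint CO/CA matching if signal allows, or else 3D (H)N(CA)(CO)NH with (H)N(CO)(CA)NH for nitrogen links. Hope for about twice as many residues, and little more from additional spectra. This is not widely tested, so check by rerunning without the pair.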